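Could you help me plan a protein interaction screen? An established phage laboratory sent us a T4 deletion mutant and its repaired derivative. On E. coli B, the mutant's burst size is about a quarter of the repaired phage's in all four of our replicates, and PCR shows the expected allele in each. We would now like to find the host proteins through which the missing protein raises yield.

Starting the screen now could send you after a protein that has no effect on yield. Even pairs from good laboratories can have correct target alleles yet differ by a dozen or more protein-altering mutations elsewhere. Your PCR misses these, and replicates repeat their effects. First sequence the whole genomes of both lysates you assayed, align them to one reference and compare their variants. If only the deletion separates them, begin the screen. Otherwise, remake the pair from one clone, resequence it and measure burst size again before choosing your bait.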